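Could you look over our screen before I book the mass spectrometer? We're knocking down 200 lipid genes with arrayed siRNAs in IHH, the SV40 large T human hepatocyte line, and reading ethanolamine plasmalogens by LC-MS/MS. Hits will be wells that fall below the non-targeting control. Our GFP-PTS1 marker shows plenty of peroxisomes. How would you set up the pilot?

Run the pilot in control skin fibroblasts. IHH lacks the PTS2 import receptor PEX7, so plasmalogens and phytanic acid α-oxidation are already depleted, leaving little room for hits. Your PTS1 marker, catalase and β-oxidation all miss this.

First, test import separately with PTS2-GFP, expecting dots in fibroblasts and a cytosolic glow in IHH, although only one IHH stock has been characterized. Next, measure baseline plasmalogens. If you need liver cells, compare HepG2 with fibroblasts before committing. It handles PTS2 import and α-oxidation well, yet can have very low plasmalogens.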